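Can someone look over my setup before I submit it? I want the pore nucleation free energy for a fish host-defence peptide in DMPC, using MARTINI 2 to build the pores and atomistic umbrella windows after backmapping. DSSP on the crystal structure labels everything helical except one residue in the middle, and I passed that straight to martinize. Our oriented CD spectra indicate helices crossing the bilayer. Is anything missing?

Change that middle residue to helical, since your spectra describe the state you are simulating. A single hinge lets coarse-grained peptides double over inside the pore. Those U shapes can last microseconds, persist through backmapping, and add tens of kJ/mol to a profile that looks perfectly converged. The peptide regains its freedom to bend in the atomistic runs. Not every group finds the same effect, so tally spanning versus folded copies before and after conversion, and run your current topology as a separate comparison if you can afford it.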